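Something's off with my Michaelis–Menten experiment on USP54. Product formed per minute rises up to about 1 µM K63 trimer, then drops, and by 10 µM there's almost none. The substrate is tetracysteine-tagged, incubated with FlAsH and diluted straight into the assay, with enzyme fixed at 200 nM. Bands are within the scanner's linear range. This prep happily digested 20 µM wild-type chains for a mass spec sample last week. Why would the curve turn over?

Most likely you are adding an inhibitor along with the substrate, because FlAsH impairs USP54. Even your points below 1 µM may read low. Without a cleanup step, free FlAsH and ethanedithiol (EDT) rise with the trimer, and at 10 µM they could be in large excess over your enzyme. Arsenicals bind closely spaced thiols and EDT binds zinc, while USP54 depends on both a catalytic cysteine and structural zinc. That mechanism is unproven, and bound dye could be responsible, so cleanup may not help. The wild-type digest argues against true substrate inhibition, although a long incubation could have hidden it.

I'd consider the causes in this order:

1. The labeling mix inhibits the enzyme. Prepare a mock labeling without protein and add it to a wild-type chain digest at the amounts carried into your 1 and 10 µM points, reading by Coomassie. Include FlAsH, EDT and solvent separately to identify the culprit. If the mock inhibits, label with close to one equivalent of dye and purify by size exclusion, but trust that trimer only if it is cut as fast as unlabeled chains.

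2. The tagged or labeled trimer itself inhibits, perhaps by binding unproductively or aggregating. Whatever the mock shows, compare tagged but unlabeled trimer with purified labeled trimer at 1 and 10 µM. A nonreducing gel will reveal disulfide-linked material, which calls for fresh TCEP. If only the labeled trimer is slow, replace the label.

3. The substrate inhibition is real. Measure initial rates on wild-type trimer across the same range, and fit a substrate inhibition model only if that curve also turns over.

The quickest route to a usable curve is to digest unlabeled tagged trimer, stop with SDS, and then add TCEP and FlAsH for the gel. Keep the dye in excess over the tag and include standards to check that staining is linear. For a lasting fix, use a trimer with a single C-terminal cysteine on the proximal ubiquitin, labeled with 1.1 equivalents of TAMRA maleimide, quenched and purified. Compare it with unlabeled trimer by Coomassie before settling the enzyme concentration, since extra enzyme can hide dye interference.

When you repeat it, stay below about 20% conversion and drop the enzyme to 20 to 50 nM if the signal allows. At 200 nM, your submicromolar points lack the substrate excess that a standard Michaelis–Menten fit assumes.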